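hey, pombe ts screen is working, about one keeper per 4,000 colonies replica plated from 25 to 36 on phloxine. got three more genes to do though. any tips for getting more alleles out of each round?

Assuming you're integrating error-prone PCR products at the locus, I'd tune the mutation rate first, since one in 4,000 is low for that approach. Sequence about ten unselected transformants and aim for roughly two or three amino acid changes per gene. If most are wild type, use less template or add 0.05 to 0.2 mM MnCl2 to the Taq reaction. If colony numbers collapse compared with an unmutagenised fragment, back off. Pooling two or three conditions from separate PCRs gives you more independent alleles.

Next, check how many colonies are correctly targeted, because ectopic integrants just pad the count. Use around 500 bp of flanking homology and keep the marker close to the ORF. Crossovers can leave distant mutations behind, so for long genes concentrate on a conserved domain, with the marker at the nearer end.

For scoring, aim for 200 to 300 colonies per plate, replicate lightly onto prewarmed plates, and look on both days one and two. Pick the dark pink colonies that still grow as well, and check them under the microscope. A second replica at 36 exposes ones masked by carryover.

If you're mutagenising the whole genome, switching to targeted PCR is the biggest gain. Either way, retest keepers at 30, 32 and 34, since that often reveals a useful allelic series.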